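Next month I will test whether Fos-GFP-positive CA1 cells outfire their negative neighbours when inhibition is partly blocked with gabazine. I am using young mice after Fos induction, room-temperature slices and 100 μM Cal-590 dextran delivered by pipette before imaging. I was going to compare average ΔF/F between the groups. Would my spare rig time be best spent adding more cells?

Spend it on calibration. Your positive cells give smaller ΔF/F peaks than their neighbours for the same spike count, so you risk underestimating their firing at any sample size.

In several mice, patch both kinds under your gabazine imaging conditions and evoke 1, 3, 5, 7 and 9 spikes at 50 Hz. Divide your experimental positive-to-negative ratio of integrated ΔF/F per second by the matching ratio per recorded spike. This rescaling is worth trying, though unproven, and assumes stable, roughly linear responses. If you cannot record spikes, limit your conclusion to fluorescence.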